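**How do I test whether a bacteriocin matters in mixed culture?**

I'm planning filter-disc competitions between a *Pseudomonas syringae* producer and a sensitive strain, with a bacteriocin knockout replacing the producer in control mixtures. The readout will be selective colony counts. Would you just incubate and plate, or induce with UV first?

**Best answer:** Include drying and regrowth. With syringacin M, DC3000 suppresses pv. lachrymans-8 after that treatment, whereas plain incubation misses the effect and UV-B can too. For other pairs this isn't established, so run your usual treatment alongside.

Grow the mixed discs for 16 hours, dry them off the agar for four at 32.5% humidity, then return them to fresh medium until hour 48. Within each treatment, compare target counts between producer and knockout mixtures, checking that producer and knockout recover alike.

If an undried treatment shows suppression, keep it. If only dried discs do, adopt drying and regrowth.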